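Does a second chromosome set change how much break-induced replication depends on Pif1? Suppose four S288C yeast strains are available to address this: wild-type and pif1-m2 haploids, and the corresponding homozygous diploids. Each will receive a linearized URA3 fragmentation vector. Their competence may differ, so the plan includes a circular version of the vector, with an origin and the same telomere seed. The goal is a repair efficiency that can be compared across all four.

Let U represent DNA uptake, R the chance of successful repair, and P the chance that a circle establishes a colony. Vector counts scale as U × R and control counts as U × P, so their quotient is R/P.

Uptake cancels, but P stays. In S288C pif1-m2 cells, the seed-bearing circle can give no transformants, even with nothing to repair. As P falls, apparent efficiency rises, and at zero it is undefined.

Why should that circle fail? The seed is the likely explanation, since Pif1 acts at telomeres, but another plasmid feature could be responsible. The choice of control does not wait on the answer, because the seed-free centromeric URA3 plasmid pRS416 does transform pif1-m2.

P also depends on which plasmid is used, so switching controls shifts even the wild-type quotient. Earlier values based on the other circle therefore cannot enter this comparison. Give parallel portions of all four strains 100 ng of linearized vector or pRS416, divide vector counts by pRS416 counts, and compare each mutant with freshly assayed wild type of the same ploidy.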